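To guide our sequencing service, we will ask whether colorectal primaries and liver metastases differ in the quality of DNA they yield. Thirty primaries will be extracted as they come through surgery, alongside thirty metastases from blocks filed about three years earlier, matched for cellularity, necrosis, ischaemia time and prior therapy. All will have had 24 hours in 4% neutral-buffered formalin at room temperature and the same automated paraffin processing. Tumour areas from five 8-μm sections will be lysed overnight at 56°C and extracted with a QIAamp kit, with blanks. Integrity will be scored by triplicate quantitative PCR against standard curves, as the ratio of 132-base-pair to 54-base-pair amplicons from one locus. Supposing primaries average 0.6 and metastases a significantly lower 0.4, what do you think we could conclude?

I start with what the ratio measures: how often a 132-base stretch remains amplifiable compared with a 54-base one. Using one locus largely cancels copy number and DNA input, and shared fixation and extraction should make processing damage similar. But the primaries are extracted fresh from processing, while the metastases have spent three years in paraffin. That difference falls entirely on one group.

DNA keeps deteriorating in stored blocks through hydrolysis and oxidation, particularly at room temperature. Could the ratio cancel this? It can't, because a longer target is more likely to contain a lesion, which is exactly how the assay works. Standard curves and blanks would look fine throughout.

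How much damage would be needed? With random lesions, the ratio falls exponentially over the extra 78 bases. A ratio of 0.6 implies roughly 6.5 blocking lesions per thousand bases, and 0.4 roughly 12. Storage would have to add about one lesion per 200 bases, halving the amplifiable 132-base template. Losses of that order are quite plausible over several years of ordinary filing, so storage could explain the whole gap, and it acts in the observed direction. Liver metastases might still differ, but I can't adjust for block age when every old block is a metastasis and every new one a primary.

I would conclude only that three-year-old metastasis blocks gave less intact DNA than new primary blocks, with storage the likeliest explanation. I wouldn't advise the service to prefer primaries on that basis. I would instead extract primaries filed in the same period and conditions as the metastases, ideally synchronous pairs from the same patients, or collect both prospectively. If storage is responsible, the old primaries should also come out near 0.4.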